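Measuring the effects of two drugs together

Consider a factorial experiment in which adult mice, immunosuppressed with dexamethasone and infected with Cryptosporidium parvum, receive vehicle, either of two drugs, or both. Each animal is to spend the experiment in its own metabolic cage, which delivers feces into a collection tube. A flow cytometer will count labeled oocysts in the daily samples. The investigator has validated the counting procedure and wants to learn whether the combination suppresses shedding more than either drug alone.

Replace the metabolic cages with ordinary cages holding four mice each. Isolation can reduce the proportion of animals that shed from nearly all to somewhat over half, while cutting output by roughly an order of magnitude. A cytometer cannot count oocysts that were never shed. If one drug takes an already faint signal down to the detection limit, any further benefit of the combination is invisible.

Individual measurements remain possible. Mark the animals, place each in a clean beaker for about ten minutes on sampling days, and express counts per gram of feces. Randomize several whole cages to each of the four treatments, blocking by shipment. Multiply the sample size for independent animals by 1 + 3ρ, trying several values for the within-cage correlation ρ. Fit the factorial model to each mouse's log(mean count + 1), with nonshedders included and a random cage effect.

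Evidence for the housing effect is limited, and its bearing on drug responses is untested. Pilot the vehicle arm first. Individual cages remain defensible where local controls shed reliably in them.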